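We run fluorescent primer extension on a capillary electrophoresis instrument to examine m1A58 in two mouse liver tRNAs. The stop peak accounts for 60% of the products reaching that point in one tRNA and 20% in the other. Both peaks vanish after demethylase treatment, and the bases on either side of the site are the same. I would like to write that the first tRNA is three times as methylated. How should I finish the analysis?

Leave out the ratio and the ranking. Your peaks depend on reverse transcriptase stopping, and it can bypass m1A at different rates despite identical neighbours. Assuming equal product recovery, your occupancies are 60–100% and 20–100%, so either could be higher. Short oligonucleotide standards may not behave like native tRNA.

Evidence on how often sites differ is thin, so check yours. From the same preparation, isolate a fragment of each tRNA containing only that m1A site. Run nucleoside LC-MS with an isotope-labelled internal standard, multiply m1A/A by the adenosines per fragment, and compare those occupancies.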